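A bead that traces a blob looks, at a glance, as though the molecular motor beneath it isn't turning. Often it is. Keeping only beads that draw neat circles discards many working motors and can favour slow ones, lowering the estimated top speed while the fitted curves look perfectly healthy.

Microscopists face something similar with mast cells. Those whose fluorescence decays slowly are the brighter group in ordinary culture but, for unknown reasons, the dimmer group in living skin, where picking bright spots can undercount them. The physics differs, but each observer has made a typical appearance into a condition of entry.

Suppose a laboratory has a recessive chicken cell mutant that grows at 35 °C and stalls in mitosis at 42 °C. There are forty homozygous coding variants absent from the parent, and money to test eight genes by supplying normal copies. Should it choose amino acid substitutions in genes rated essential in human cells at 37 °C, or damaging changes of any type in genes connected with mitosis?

The first option has its own neat circle: a vital protein that buckles when warm. And its essentiality ratings, like brightness in culture, are borrowed from other conditions. Any culprit that looks different would vanish, leaving a convincing list of eight innocent genes.

Such culprits exist. Mouse cells can be temperature-sensitive because they wholly lack a protein that only heat makes necessary. That knowledge rests on one gene, so for chicken cells it is grounds for suspicion.

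Take the second option. Keep premature stops, frameshifts and splice defects alongside substitutions, and don't mark a gene down for being dispensable at 37 °C. Test the best mitotic matches of both kinds. Then delete the rescuing gene from parental cells kept at 35 °C. If the need itself depends on heat, they should grow there, fail at 42 °C, and recover when the gene is returned.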